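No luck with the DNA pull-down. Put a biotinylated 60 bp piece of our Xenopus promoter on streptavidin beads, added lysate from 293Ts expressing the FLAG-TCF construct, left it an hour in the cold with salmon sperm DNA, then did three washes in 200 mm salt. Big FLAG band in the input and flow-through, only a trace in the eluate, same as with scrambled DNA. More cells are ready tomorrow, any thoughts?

I'd first suspect that binding is being competed or washed away. Bind and wash at 100 mM salt with 0.05% NP-40, keeping washes brief. Replace the salmon sperm DNA with 1 µg poly(dG-dC), which competes less for TCF, and include a tube without competitor.

Poor bead loading is next. Today, check that the oligos annealed and that the beads deplete them from solution, using about 50 pmol per 25 µL of magnetic beads. Boil the beads in sample buffer tomorrow to exclude poor elution.

Run a TOPflash-type duplex beside yours and the scramble. If only that binds, your site is weak or outside the fragment, so try tandem copies or a longer piece. If it fails too, confirm that the construct has an intact HMG box and switch to nuclear extract.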